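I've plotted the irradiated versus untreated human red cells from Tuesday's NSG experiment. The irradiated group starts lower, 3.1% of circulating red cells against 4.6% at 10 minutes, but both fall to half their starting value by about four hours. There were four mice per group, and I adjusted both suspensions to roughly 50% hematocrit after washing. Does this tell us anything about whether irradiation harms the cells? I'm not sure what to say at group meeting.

It doesn't yet tell you either way. The cells still circulating at 10 minutes disappear at a similar rate in both groups, but the irradiated group starts about a third lower, and this experiment can't tell you why. I'd consider three explanations, in this order:

1. The mice received fewer cells. Roughly 50% hematocrit leaves room for error, and one suspension per group means any error affects all four mice. NSGs also seem to remove a larger share of a smaller dose, which would widen the gap. Count any leftover suspension, and dose by cell count next time.
2. More irradiated cells were lost before the first bleed. Even healthy human red cells are partly sequestered or cleared within 5 minutes, so normalizing to 10 minutes overstates survival in both groups and hides any extra early loss from damage. Damage is more plausible if they were stored after irradiation, or if their wash supernatants were pinker.
3. Injections or mouse size differed. Plot individual mice against weight and check your injection notes, since one or two partial injections could move a mean of four.

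The quickest way to settle it is to put both populations in the same mouse. Split one leukoreduced donation, since with leukocytes present, sequestered red cells may return and obscure clearance. Irradiate half and handle both identically. Label with two dyes, such as CFSE and CellTrace Far Red, and mix 1:1 by count. Use about six mice, swapping the dyes in half. Measure the ratio in the injected mixture, then at about 2 and 10 minutes and 1, 4 and 24 hours.

If the irradiated-to-untreated ratio falls below the input ratio, irradiated cells are being lost preferentially. If it holds, Tuesday's gap was probably dosing. NSGs clear even healthy human red cells quickly, which can mask modest damage, so also measure supernatant hemoglobin and potassium before washing.

At group meeting, show both raw and normalized curves and say, "Clearance after 10 minutes looked similar, with four mice per group. The lower starting level could reflect dose or very early loss, and I'll separate those by co-injection."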